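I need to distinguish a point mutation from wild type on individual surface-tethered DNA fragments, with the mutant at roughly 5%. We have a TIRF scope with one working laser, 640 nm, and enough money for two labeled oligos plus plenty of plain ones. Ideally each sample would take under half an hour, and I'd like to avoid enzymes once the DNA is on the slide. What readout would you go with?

I'd use kinetic fingerprinting by transient probe binding (SiMREPS). A short fluorescent probe binds each tethered fragment repeatedly, and a single mismatch shortens the dwells severalfold or more. Each molecule is tested many times, so 5% is well within reach with one color.

Buy one mutant probe and one wild-type probe, each 8 or 9 nucleotides long, with the variant base near the center. Choose the strand that avoids a G-T mismatch, which discriminates poorly. I'd label both with ATTO 655, which works well without an enzymatic oxygen scavenger, keeping the dye away from guanines because they quench it.

The target must be single-stranded. If yours is duplex, heat it briefly to 95 °C with excess plain oligos that cover the opposite strand outside the probe and capture sites, then cool and tether it. Aim for about 500 resolved molecules per field.

Start with 25 nM mutant probe in 4× PBS, plus about 100 nM unlabeled wild-type probe to suppress mismatched binding. Record for five minutes at 100 to 200 ms per frame, wash, and repeat on the same field with the labeled wild-type probe and unlabeled mutant competitor. With ten minutes for capture, that takes about 25 minutes. With the competitor present, adjust salt or temperature until matched dwells last one to three seconds, and lower the competitor if matched events become scarce. Besides blocking empty sites, a competitor may shorten dwells, possibly by displacing bound probe. This doesn't hold in every system, so compare dwells and event counts on both pure targets at 0, 100 and 300 nM competitor, and keep whichever separates them best.

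Classify spots by event count and median dwell, setting thresholds on pure wild-type and pure mutant controls in the final mixes, then check a known 5% mixture. One field gives about 25 mutants, or 20% relative counting error, while 100 mutants gets you to 10%. For that precision, tether more densely, count mutants alone, and measure wild type on a known dilution.

If discrimination is poor, shorten the probe or shift it by a base. Before ordering the dyes, check the target for hairpins, which plain helper oligos bound beside the probe site can often open.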